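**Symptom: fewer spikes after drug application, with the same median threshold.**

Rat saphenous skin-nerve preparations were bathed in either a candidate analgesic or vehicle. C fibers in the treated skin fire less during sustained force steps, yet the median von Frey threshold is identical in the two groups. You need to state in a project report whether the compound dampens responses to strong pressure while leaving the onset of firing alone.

**Possible cause:** Threshold may have moved without crossing to another filament. Adjacent filaments often differ 1.5- to 2.5-fold, and each fiber is assigned the first one that works. If your set jumps from 10 to 20 mN, thresholds of 11 and 19 mN both read as 20. Hand application adds scatter, making a shift still harder to detect.

**Fix:** Remeasure threshold with a continuous force ramp before claiming selectivity.

1. Position a feedback-controlled probe over the most sensitive point of the receptive field.
2. Try 0 to 100 mN over 10 seconds in pilot fibers. Adjust the range, and slow the rise if spikes begin almost at once. Then use one rate and one tip for drug and vehicle.
3. Record the measured force at the first evoked spike. On a linear ramp from zero, this is about ramp rate × (spike latency − conduction delay). Keep silent fibers as "above maximum."
4. Test firing separately with 10-second steps from 2 to 150 mN.
5. Report the drug-to-vehicle threshold ratio and its confidence interval for each fiber class. Say that threshold is spared only if the interval excludes a meaningful change.

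**Verify:** A higher threshold should leave fewer fibers responding to the weakest steps. Also plot firing against force minus each fiber's threshold. Curves that merge point to a threshold shift, whereas a persistently shallower slope points to lower gain.

**If you cannot record again:** Use the lowest effective step as a rough check. Write that firing fell, filaments detected no threshold change, and an effect on threshold remains unresolved.

**Cautions:** Never pool ramp and filament values, since contact area and loading rate differ. Slow ramps may not suit rapidly adapting units. Evidence for the ramp's greater sensitivity is indirect, and you can test it by applying both methods to the same fibers.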